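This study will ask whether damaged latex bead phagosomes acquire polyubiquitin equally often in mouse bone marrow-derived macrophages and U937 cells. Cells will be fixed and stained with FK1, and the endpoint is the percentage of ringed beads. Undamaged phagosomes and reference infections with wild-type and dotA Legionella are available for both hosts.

Because cytosolic staining can hide rings, we will first verify that wild-type and dotA vacuoles are distinguishable in intact cells. Both hosts usually pass, with approximately 55–80% of wild-type vacuoles positive. If ours do, we will score intact cells, setting the threshold from undamaged phagosomes.

If bright cytosol obscures the positive control, we will gently break both cell types, remove nuclei, and spin the supernatant onto coverslips for fixation and staining.

Masking in U937 cells varies by laboratory and is untested for beads, so analysts must inspect the background themselves.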